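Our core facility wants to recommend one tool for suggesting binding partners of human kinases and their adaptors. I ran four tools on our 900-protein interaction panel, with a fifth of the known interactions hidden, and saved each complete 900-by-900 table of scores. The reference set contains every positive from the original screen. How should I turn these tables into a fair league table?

Most people would sort each whole table and check precision in the top 100. That rewards tools for pairing proteins with themselves, since the diagonal is far richer in true interactions. Such a tool could lead, and pass a retest, while suggesting almost no partners. Count the diagonal entries in each top 100, then make two league tables, both excluding training pairs. For partners, delete self-pairs from the candidates and hidden positives, select a new top 100 and recompute precision. For homodimers, rank self-pairs alone. Base your recommendation on the first.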